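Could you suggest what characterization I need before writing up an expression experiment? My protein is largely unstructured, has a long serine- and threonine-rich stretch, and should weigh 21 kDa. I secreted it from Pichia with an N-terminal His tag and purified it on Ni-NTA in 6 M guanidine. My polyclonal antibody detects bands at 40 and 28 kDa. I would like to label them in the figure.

Label them by apparent mass and reactivity for now, noting that either may be truncated. A cleaved chain carrying O-linked mannose can run well above the whole protein's calculated mass. It can also survive your purification without a tag, probably by binding through native histidines, although that explanation is only inferred.

I would proceed in this order.

1. Find exposed lysines and arginines where cleavage would separate the tag from both the serine/threonine stretch and a histidine cluster. Even three alternating histidines count.
2. Probe parallel blots for tag and target, ideally adding a C-terminally tagged construct. A band showing only the C-terminal tag suggests N-terminal loss. Look for small fragments on a stained gel too.
3. Above all, get Edman sequences for both bands, allowing for mixed starts. An internal start rules out an intact chain however high it runs.
4. Test for sugars with periodic acid–Schiff staining and broad-specificity α-mannosidase, including an enzyme-only lane. Don't infer length from the digested band, since digestion may be partial.

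Write "full length" only once you have evidence for each end.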